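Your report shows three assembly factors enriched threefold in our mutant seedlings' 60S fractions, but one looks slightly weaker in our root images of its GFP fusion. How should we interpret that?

My best bet is that the factor is stuck on pre-60S particles despite looking weaker. Fractionation measures how much sediments at 60S, whereas brightness reflects local concentration, bound or free, so the bound pool can grow while the total shrinks. A nucleolar factor that fails to recycle can also look weaker by spreading into the much larger cytoplasm. Three factors rising together fits a maturation block, although it doesn't tell you where that block is.

Check whether the fusion is already strongly cytoplasmic in control roots, which makes it a poor retention reporter. Tagged Arabidopsis RPL24C is, and its cytoplasmic signal falls when its release is blocked. If that's your factor, look instead for cytoplasmic gain of YFP-NOG1-1, which is normally nucleolar and probably leaves the particle only after RPL24C.

The next possibility is normalisation. If the mutant has fewer mature 60S subunits, loading equal protein from that fraction inflates every assembly factor. Check whether these three rise relative to other pre-60S factors, and compare the absorbance profiles from equal amounts of tissue. If all the factors rise similarly, you have a higher proportion of precursors, with little evidence for selective retention.

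The dimming could also belong to the reporter or the tissue. Transgene silencing, different zygosity and competition with the untagged protein can all alter the signal, and whole seedlings are largely shoot. Compare the same homozygous insertion in mutant and wild-type siblings, in the same root zone and at the same depth. A slight difference may simply be variation between roots.

The quickest test uses your existing images, provided they are unsaturated and share settings. Measure background-subtracted nucleolar, nucleoplasmic and cytoplasmic intensity, ideally in ten or more roots per genotype, treating each root as one observation. A higher cytoplasm to nucleus ratio supports redistribution if cytoplasmic intensity also rises, while proportional dimming everywhere suggests less fusion protein or an imaging difference, without excluding retention.

Then run an anti-GFP blot on total extract and the cytosolic free and 60S fractions, preferably from roots. A shift from free to bound supports retention even if the total falls, and the blot will also reveal cleaved GFP, which can mimic relocalisation. Until then, describe the factor as enriched in 60S fractions, and hold off calling it a recycling defect.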